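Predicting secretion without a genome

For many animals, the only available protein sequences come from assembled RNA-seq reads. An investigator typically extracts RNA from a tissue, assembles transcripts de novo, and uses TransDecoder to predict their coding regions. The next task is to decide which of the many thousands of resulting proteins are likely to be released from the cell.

Most people first run Phobius and reject everything lacking a signal peptide. However, TransDecoder may extend a protein upstream of its true start, causing a real signal peptide to be labelled a transmembrane helix.

Before rejecting a protein with a helix near its N-terminus, locate the last methionine preceding that helix, remove everything before it, and repeat the prediction. Count the protein as recovered only if Phobius now finds a signal peptide. This correction has had little testing and can misclassify true anchors, so compare each revised start with those of homologs.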